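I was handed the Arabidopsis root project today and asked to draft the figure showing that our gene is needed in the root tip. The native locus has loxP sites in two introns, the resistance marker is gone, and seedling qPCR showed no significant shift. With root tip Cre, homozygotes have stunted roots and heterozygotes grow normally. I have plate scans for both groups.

Before drafting, I need homozygous seed without Cre. My stunted plants carry two modified copies in their shoots too, and those copies might barely work. Intronic sites, marker removal and detectable RNA cannot assure me of protein. I'll sow that seed beside wild type and both Cre groups, measure roots, and immunostain young tips. Normal protein and growth would support a local requirement. Partial stunting would let me assign only the remainder to excision. Missing protein with equal stunting would mean a defective allele, leaving me unable to say where the gene acts.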